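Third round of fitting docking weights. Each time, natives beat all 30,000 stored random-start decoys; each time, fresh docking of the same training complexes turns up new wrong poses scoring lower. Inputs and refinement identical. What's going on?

Most likely you're overfitting a fixed decoy set. Each new set of weights creates minima that the stored poses never sampled, and docking finds them. Put the search inside the fitting loop:

1. Redock with the current weights and add the lowest-scoring distinct wrong poses, keeping all earlier decoys.
2. Refit so that refined near-natives beat the hardest decoys by a margin, fixing the overall scale and limiting weight changes to prevent oscillation.
3. Repeat until fresh docking stops finding better wrong poses, which may take ten rounds or more. Short random-start searches stay near their starting placements and can miss deeper wrong funnels, so confirm with replica-exchange docking and identical refinement. Add any new winners and refit, then test on held-out complexes.

For a quick check, re-minimise a few hundred top stored decoys under the new weights. If they overtake the natives, rescoring alone was misleading you. If the accumulated set becomes impossible to fit, inspect the winners for missing physics, such as unpenalised buried charges.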